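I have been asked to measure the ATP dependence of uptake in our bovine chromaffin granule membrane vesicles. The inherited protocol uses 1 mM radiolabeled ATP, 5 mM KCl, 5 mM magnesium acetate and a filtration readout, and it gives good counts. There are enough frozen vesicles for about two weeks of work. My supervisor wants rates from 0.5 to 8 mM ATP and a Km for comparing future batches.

I cannot simply vary ATP in this buffer. Uptake rises and then falls with chloride, and the optimum climbs roughly linearly with ATP. Our 5 mM chloride suits 1 mM ATP, but at 4 to 8 mM ATP I should expect a peak around 10 to 20 mM. My upper points would be underactivated, and I could mistake that for saturation.

1. I will use 0.5, 1, 2, 4 and 8 mM ATP, maintained with creatine phosphate and creatine kinase, since little accumulates without regeneration. Pyruvate kinase is unsuitable because about 20 µM phosphoenolpyruvate halves uptake.

2. I will count the anions in every stock. Sulfate and phosphate each halve uptake near 3 mM, and bromide mimics chloride at lower concentrations. Magnesium stays as acetate, and gluconate will balance the salts.

3. At each ATP level, I will test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride. I will subtract matched bafilomycin blanks, because roughly 40% of the counts can be independent of the pump.

4. I will locate the peaks and fit optimal chloride = a + b × [ATP], using the line only within my measured range. Curves normalized to their peaks should move rightward as ATP increases.

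5. I will follow membrane potential with oxonol V. Most of it should survive even where high chloride abolishes uptake. The remedy there is less chloride, since ammonium or nigericin will not rescue transport.

6. I will include a chloride-free control with potassium acetate and nigericin, which should retain substantial uptake because chloride is regulatory but not essential.

My supervisor will get peak rates, plus any Km labeled with the chloride concentration at which it applies. The cause of the shift is unknown, and free magnesium could contribute, so I will not claim that ATP competes with chloride.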